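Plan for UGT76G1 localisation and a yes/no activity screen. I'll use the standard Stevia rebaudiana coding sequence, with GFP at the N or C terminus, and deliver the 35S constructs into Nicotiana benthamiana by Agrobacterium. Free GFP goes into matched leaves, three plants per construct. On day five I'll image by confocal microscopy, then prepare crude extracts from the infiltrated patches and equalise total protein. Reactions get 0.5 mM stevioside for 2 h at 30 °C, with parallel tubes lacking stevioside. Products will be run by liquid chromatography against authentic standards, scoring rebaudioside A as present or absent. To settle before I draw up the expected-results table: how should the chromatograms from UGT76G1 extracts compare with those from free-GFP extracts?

UGT76G1 extracts given stevioside should show a new peak matching the rebaudioside A standard, alongside remaining stevioside. Free-GFP extracts should show stevioside with no appreciable rebaudioside A, and tubes without substrate should show neither.

UGT76G1 adds a β-1,3-linked glucose to the C13 sugar group of stevioside, and N. benthamiana has no steviol glycoside pathway. The donor is UDP-glucose carried over in the crude extract, so conversion may be modest unless I supplement it.

Could GFP make the enzyme look inactive? It would have to abolish nearly all activity in both orientations. UGT76G1 is a soluble enzyme that binds its substrates in a cleft between two domains, and plant glycosyltransferases of this family commonly tolerate fusion partners as large as GFP. A tag might slow the reaction, but an overexpressed enzyme given two hours should still make detectable product, which is all this screen requires.

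The table will list rebaudioside A as present for both fusions with stevioside, and absent for free GFP and every no-substrate tube.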